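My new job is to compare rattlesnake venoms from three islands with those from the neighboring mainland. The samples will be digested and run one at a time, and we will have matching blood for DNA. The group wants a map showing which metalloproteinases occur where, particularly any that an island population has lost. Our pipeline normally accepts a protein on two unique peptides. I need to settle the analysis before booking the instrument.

A snake can lack a metalloproteinase gene and still give peptides assigned only to that protein. For one family member, at any rate, they span close to half the scorable sequence of the metalloproteinase domain. Our pipeline could therefore erase the very losses I'm looking for.

I'll score only sequence that is unshared and detected somewhere in the dataset, then line up coverage and counts of the same peptides across snakes. Solid positives should be almost completely covered, with much larger counts. Gappy traces get marked probably absent, since I can't tell absence from minimal expression this way.

To locate the background, I'll run a strong positive, normal washes, then a DNA-confirmed negative with the relatives intact. Everything gets the same search, with match-between-runs off. An abundant, ubiquitous family member will expose bad injections.

Mixing these venoms in tandem mass tag batches would spoil the coverage comparison and require same-batch negatives for judging intensity. I'll book separate runs and sequence representative animals before drawing any island loss on the map.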